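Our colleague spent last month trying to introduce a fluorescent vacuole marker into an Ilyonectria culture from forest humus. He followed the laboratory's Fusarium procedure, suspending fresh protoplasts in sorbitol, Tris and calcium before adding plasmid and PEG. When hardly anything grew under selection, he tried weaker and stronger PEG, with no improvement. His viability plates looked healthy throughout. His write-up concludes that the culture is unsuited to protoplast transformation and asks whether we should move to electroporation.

The conclusion is premature because every attempt used sorbitol. With an unsuitable buffer sugar, all PEG concentrations can fail while the protoplasts remain viable. Ilyonectria that barely transforms in sorbitol or sucrose may give usable numbers in mannitol, for reasons still unknown.

His leading candidate should be 200 g/L mannitol in 50 mM Tris-HCl (pH 8.0) and 50 mM CaCl₂, with 40% PEG4000 prepared in that same buffer. So much mannitol requires warming and may crystallize, but it is worth the trouble.

Because the preference has little independent support, he should divide one protoplast preparation among all three sugars, each at 20%, 40% and 60% PEG, in triplicate. DNA and plating medium must be identical throughout. At 200 g/L, sucrose is only 0.58 M, so an additional 1.10 M set would match the others.

He should rank the conditions by transformants, since viability cannot identify the winner, and compare candidates with wild type by PCR and fluorescence after six transfers. Electroporation can wait until he has that answer.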